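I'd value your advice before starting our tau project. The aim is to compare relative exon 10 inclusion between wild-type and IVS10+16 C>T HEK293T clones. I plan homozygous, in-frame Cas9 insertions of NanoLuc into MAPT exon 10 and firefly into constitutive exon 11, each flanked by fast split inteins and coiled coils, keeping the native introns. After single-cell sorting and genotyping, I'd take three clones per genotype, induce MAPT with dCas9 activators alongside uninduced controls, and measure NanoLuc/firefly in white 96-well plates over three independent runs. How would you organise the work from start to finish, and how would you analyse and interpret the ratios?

If this experiment misled you despite good genotypes and clean induction, I would look first at the RNA. The inteins excise the luciferases and rejoin tau, so altered protein is a small concern, but the spliceosome still sees a greatly enlarged exon 10. That could shift baseline inclusion. To spoil your comparison, though, it would have to nearly abolish or saturate inclusion, or override the stem-loop that +16 destabilises. With native junctions and the same inserts in both genotypes, that seems unlikely.

The other hidden fault would be an untagged or deleted allele, since HEK293T is aneuploid and a deletion can look homozygous by PCR. Losing NanoLuc from one of three copies would lower the ratio by roughly a third. That would distort a severalfold effect without erasing it, and copy-number PCR would reveal it.

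I would build the dual reporter first, using inserts free of cryptic splice sites and placed clear of known splicing enhancers and exon ends. Sort, sequence and count alleles, then compare induced reporter and parental cells by RT-PCR and by a tau blot of dephosphorylated lysate, looking for normal-sized 3R and 4R products. Introduce +16 into that validated line and keep three mutant and three wild-type sister clones. Pilot the induction time and linear range, then run both genotypes on each plate with uninduced wells and parental blanks, reading firefly first and NanoLuc after quenching.

Subtract the blanks, calculate log ratios per well, and compare genotypes with clone as the biological unit and run as a block. Use uninduced wells to confirm induction, since their ratios may be mostly noise. Firefly reports total tau synthesis and NanoLuc reports 4R synthesis, so give the mutant/wild-type fold change with its confidence interval, rather than a percentage inclusion. I expect a higher ratio in the mutants, roughly two- to severalfold, reflecting increased exon 10 inclusion.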